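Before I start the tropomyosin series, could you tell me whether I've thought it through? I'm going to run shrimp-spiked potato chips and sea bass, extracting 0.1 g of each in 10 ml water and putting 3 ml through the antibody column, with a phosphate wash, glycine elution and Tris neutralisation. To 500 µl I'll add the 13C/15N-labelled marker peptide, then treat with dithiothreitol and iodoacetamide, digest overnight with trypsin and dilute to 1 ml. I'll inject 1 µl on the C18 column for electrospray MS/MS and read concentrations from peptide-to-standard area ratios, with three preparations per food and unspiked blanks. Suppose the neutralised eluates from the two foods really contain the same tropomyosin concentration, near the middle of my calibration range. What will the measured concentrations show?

The main question is whether the two foods could give different responses for the same amount of peptide. Residual food components, glycine, Tris and alkylation reagents can all alter electrospray ionisation. However, the antibody column and wash remove most of the food, the small polar reagents largely elute early from C18, and only 1 µl is injected. The 13C/15N standard also co-elutes with the marker and experiences the same suppression or enhancement, which cancels in the ratio. Suppression would have to push the peaks towards the quantification limit to matter, and that is unlikely at mid-range.

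A labelled peptide does not correct for incomplete digestion of the protein. Here, though, both samples are purified into the same buffer and receive the same overnight digestion, so any shortfall should be similar. Extraction and column recovery could differ between chips and fish, but those steps precede the eluates, which are assumed equal.

The measured concentrations should therefore agree within ordinary preparation and injection scatter, even if the raw peak areas differ. The plan is sound for that comparison. Allow for the twofold dilution from 500 µl to 1 ml when reporting eluate concentrations, and use each food's spike recovery when converting to content in the food.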